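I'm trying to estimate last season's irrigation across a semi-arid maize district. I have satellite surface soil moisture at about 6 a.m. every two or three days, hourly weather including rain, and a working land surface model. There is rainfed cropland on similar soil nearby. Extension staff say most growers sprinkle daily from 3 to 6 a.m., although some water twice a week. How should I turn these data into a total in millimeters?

Run many candidate amounts through the model and weight them by fit, taking most care over when the water goes on. A constant rate can leave modeled soil systematically drier than equal pulses, probably through extra evaporation, so matching the overpass hour is insufficient. Because 0.01 cm³/cm³ can translate into 20% or more of the total, that shortcut could overstate morning irrigation by about half.

1. Measure the effect first. Those sizes depend on the model and site, and other labs' findings are mixed. Apply equal water continuously, each morning, and twice weekly, and compare mean moisture at your observation times. Vary the total to get S = Δmoisture/Δirrigation. Your expected error is roughly (moisture under the actual schedule − moisture under the assumed schedule)/S.

2. Give every ensemble member the 3 to 6 a.m. schedule. Repeat the retrieval with twice-weekly watering and report the spread.

3. Examine model–satellite offsets over the rainfed land. Avoid rescaling your observations to an unirrigated model's climatology, which would wipe out the irrigation signal.

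4. Draw about 100 amounts per window. Center their range on a realistic value, since a range reaching much further above the truth than below converts noise into upward bias, particularly in rainy periods.

5. Begin with windows of 16–24 days. Under about 10 days, starting moisture tends to control the fit.

6. Calculate each member's weight as exp(−Σ(observed − simulated)²/(2σ²)), summing across the window, with σ the observation error standard deviation. Normalize the weights and subtract observed precipitation from the weighted mean water input. Resample the states for the next window, and add up the windows for the season.

7. Create synthetic observations from known irrigation, add realistic noise and gaps, and retrieve them with both correct and incorrect schedules. Use these runs to settle the window length. Judge them on seasonal bias, because weekly correlation can remain excellent when the total is badly inflated.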